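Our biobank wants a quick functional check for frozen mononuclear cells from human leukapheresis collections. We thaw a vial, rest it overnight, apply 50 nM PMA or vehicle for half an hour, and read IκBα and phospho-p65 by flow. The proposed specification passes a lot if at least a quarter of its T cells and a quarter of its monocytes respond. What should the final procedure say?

That specification could pass lots with badly impaired T cells and reject lots with healthy monocytes. PMA by itself should trigger NF-κB in virtually every T cell and B cell, because protein kinase C reaches IκB kinase without the ionomycin used in cytokine tests. Monocytes give no robust signal under these conditions.

Write two criteria instead.

1. After PMA, the entire T cell and B cell peaks must lose IκBα and gain phospho-p65 relative to their own vehicle peaks.
2. After 30 minutes with 100 ng/mL ultrapure LPS in a separate tube, monocytes must show those same two changes.

Hold any lot with a sizable stationary T cell subset. Repeat it with fresh PMA, a verified 37°C bath and checked fixation before blaming the cells.

The evidence for this pattern is thin, and it needs confirming in your thawed leukapheresis material. Set numerical limits from known good lots, using the size of each marker's shift, since even a fully responding population may overlap vehicle.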